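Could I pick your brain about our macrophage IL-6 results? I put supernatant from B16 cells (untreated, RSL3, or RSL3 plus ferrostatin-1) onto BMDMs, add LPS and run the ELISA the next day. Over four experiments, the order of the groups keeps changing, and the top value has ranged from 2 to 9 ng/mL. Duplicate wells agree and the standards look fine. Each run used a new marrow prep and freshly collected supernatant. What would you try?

I'd make one large batch of the three supernatants, freeze single-use aliquots at -80, and test them on three marrow preps side by side. A range of 2 to 9 ng/mL is ordinary between preps, but the changing order suggests either variable supernatants or no real effect.

Supernatant variation is my first suspect, because RSL3 killing depends strongly on cell density. Fix the seeding density and timing, measure death and ferrostatin rescue for every batch, and spin out debris consistently. Living B16 cells also deplete the medium, so dilute supernatants 1:1 with fresh.

Next is drug carryover, since both compounds can act on macrophages. Include cell-free medium incubated with each treatment, and check BMDM viability. If those controls shift IL-6, pulse the B16 cells with RSL3, wash before they rupture, and collect in fresh medium, confirming that they still die. Also collect supernatant from B16 cells given ferrostatin alone as the baseline for your rescue group, since it may raise LPS-induced IL-6 by itself.

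Your LPS may also be saturating and hiding a modest effect. Titrate from about 1 to 100 ng/mL and choose a submaximal dose. Replate counted day 7 BMDMs, use triplicate culture wells, and express results relative to each prep's LPS-only control.

If the order stabilizes, confirm it with two more supernatant batches. If it still shuffles, try a six-hour readout with TNF alongside, and then accept that there is probably little effect under these conditions.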